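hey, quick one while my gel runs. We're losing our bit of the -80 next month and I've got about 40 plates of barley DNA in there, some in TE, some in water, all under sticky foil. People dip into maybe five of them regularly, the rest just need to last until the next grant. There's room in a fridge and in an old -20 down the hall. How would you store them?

Put the archive in the -20, where DNA keeps for years, and working aliquots of the five busy plates in the fridge. Evaporation is your main risk.

1. Thaw and spin the plates before peeling the foil.
2. Add a ninth volume of 10x low-EDTA TE to the water samples (final 10 mM Tris, 0.1 mM EDTA, pH 8), which protects them without upsetting PCR.
3. Aliquot a few months' supply from the busy five into capped plates, and freeze the originals.
4. Heat seal or use fresh freezer-rated foil, then bag with plate maps.

Check that the -20 is manual defrost, as frost-free cycling dries wells out, and log its temperature for a week first. If it's unreliable, borrow space elsewhere, though tightly capped, buffered DNA is fine refrigerated for months.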